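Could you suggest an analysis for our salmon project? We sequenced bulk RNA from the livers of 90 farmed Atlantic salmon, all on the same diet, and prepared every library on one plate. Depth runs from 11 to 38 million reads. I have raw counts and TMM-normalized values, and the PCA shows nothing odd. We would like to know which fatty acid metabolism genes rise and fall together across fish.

Check each gene before correlating anything. Many genes' counts are not proportional to library size, so TMM's single factor per fish can leave trends that create or conceal correlations, despite one plate and a tidy PCA.

Compute L, the log total of filtered raw counts. Calculate every normalized gene's Spearman correlation with L. About 95% should lie within ±2/√90, or ±0.21. If so, keep TMM. If many more fall outside, regress each gene's log expression on L and correlate the residuals. Be aware that this also removes any biology that tracks library size.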